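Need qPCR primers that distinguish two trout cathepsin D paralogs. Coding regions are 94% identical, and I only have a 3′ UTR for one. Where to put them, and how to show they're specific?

I'd get the missing 3′ UTR and put the primers there, since UTRs usually diverge much more than coding sequence. BLAST both coding sequences against the trout genome, RefSeq transcripts and ESTs at NCBI, which will also reveal any further copies from the salmonid genome duplication. If the UTR isn't there, 3′ RACE with an anchored oligo(dT) and a shared forward primer should recover it in about a week. Sequence several clones and assign them by their coding differences.

The coding region is also workable if you want to order today, as 94% identity leaves about one difference every 17 bases. Align the two and place both primers so their 3′ terminal base sits on a difference, ideally with another in the last five bases. Either way, aim for 18 to 24 bases, a Tm near 60 °C and an 80 to 150 bp product, and check the pairs in Primer-BLAST. In UTRs, stay near the stop codon to avoid alternative polyadenylation. Treat the RNA with DNase and include no-RT controls.

The convincing specificity test uses a plasmid or synthetic fragment of each paralog. Run each pair against both at equal copy number, around a million per reaction, with 300 nM primers and a 58 to 66 °C annealing gradient. You want the wrong template at least ten cycles later, or about 0.1% cross-amplification. Then run a five-point tenfold dilution series, looking for 90 to 110% efficiency, and show that a hundredfold excess of the other paralog doesn't shift the Cq. Finally, sequence the products from real cDNA, because melt curves may not separate such similar amplicons.

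If they cross-react, add a deliberate mismatch at the third base from the 3′ end, or use LNA or MGB probes over clustered differences. Check the sites in a few of your own fish first, as an apparent paralog difference can be an allelic SNP.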